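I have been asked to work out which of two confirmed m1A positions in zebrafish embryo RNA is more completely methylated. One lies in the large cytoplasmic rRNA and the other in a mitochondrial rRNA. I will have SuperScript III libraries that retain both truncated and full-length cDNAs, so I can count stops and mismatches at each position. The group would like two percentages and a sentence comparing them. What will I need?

A methylated molecule only shows up in these counts if it leaves a stop or a wrong base, and the chance of seeing either can depend on the site. In yeast 25S rRNA copied with SuperScript III, 645 and 2142 are equally methylated, yet 645 reads about right and 2142 reads far too low. I can't tell from that how often it happens in other RNAs, but I can't assume that my fish sites are exempt.

First I'll count the reads arriving at each position, meaning those that stop there plus those that continue through it. Then I'll add stops to mismatches and divide by the arrivals. Since both sites are confirmed, I can start by taking each fraction as a plausible minimum for the share of molecules methylated.

If one fraction is low, that site could carry little m1A, or plenty that goes undetected. Ordering more reads would leave me with the same two readings, and finding similar flanking bases wouldn't let me choose between them.

If the group's argument rests on a difference, I need an independent measurement at each position. That means LC-MS with an isotope-labelled standard, on the same preparations that I sequence. Digestion to nucleosides loses position, so total embryo RNA won't do. Each sample has to contain just one m1A site, and I'll have to find out whether we can prepare such material. With it, I would divide one site's signal by the other's and do the same for their LC-MS methylated fractions. Ratios that disagree by more than measurement error would show unequal detection, and the LC-MS values would answer the group's question.

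For now, I'll send two percentages described as plausible minimums, and my sentence will say only which site gives the stronger signal.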